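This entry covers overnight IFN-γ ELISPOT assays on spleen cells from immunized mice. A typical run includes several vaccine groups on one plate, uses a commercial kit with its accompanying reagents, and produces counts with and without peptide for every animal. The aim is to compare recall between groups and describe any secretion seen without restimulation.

1. Default to RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids and standard pyruvate and penicillin-streptomycin, without serum, albumin or substitutes. It supports splenocytes through 24 hours, but other uses need testing.
2. Start with 400,000 cells per well and 20 µg/mL peptide. Freeze leftovers so that each mouse can be retested.
3. Run every animal in both RPMI and proprietary medium before adopting that product, or whenever one group has high background. **Even serum-free medium can stimulate just one group**, so clean wells elsewhere offer no assurance.
4. Include no-peptide, irrelevant-peptide and matching-peptide wells in both media, even after thawing. Otherwise freezing could explain the difference.
5. Compare background as well as matching-peptide minus no-peptide counts, because subtraction alone can hide cells responsive to both stimuli.
6. Use RPMI throughout if it alone clears background while retaining recall. If both disappear, check viability and a positive control, since dead cells also give clean wells.
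7. Make no claim about activation at harvest before this comparison. Even background in both media is only suggestive.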